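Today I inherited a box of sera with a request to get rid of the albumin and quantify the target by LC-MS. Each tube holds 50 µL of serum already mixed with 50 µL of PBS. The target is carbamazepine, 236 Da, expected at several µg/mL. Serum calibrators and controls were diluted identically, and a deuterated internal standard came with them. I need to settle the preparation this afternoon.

I would normally add three volumes of acetonitrile and spin. Does the PBS give me any reason to change that?

It would if I were trying to keep a small protein in the supernatant. That calls for plain water and about 60% acetonitrile, because added salt makes small proteins fall out at lower percentages, along with albumin. But my target is a 236 Da drug. At these concentrations it dissolves readily in aqueous acetonitrile, and I want every protein in the pellet. I have no narrow window between two sets of proteins to protect, so the diluted samples are fine.

I will add 300 µL of acetonitrile containing the internal standard to each 100 µL sample, vortex, and centrifuge at 12,000 × g for 10 minutes. Then I will dilute some supernatant into the starting mobile phase and inject it. Calibrators, blanks and controls will get identical treatment. I will read concentrations from the peak area ratios and report them once the controls pass their usual limits.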